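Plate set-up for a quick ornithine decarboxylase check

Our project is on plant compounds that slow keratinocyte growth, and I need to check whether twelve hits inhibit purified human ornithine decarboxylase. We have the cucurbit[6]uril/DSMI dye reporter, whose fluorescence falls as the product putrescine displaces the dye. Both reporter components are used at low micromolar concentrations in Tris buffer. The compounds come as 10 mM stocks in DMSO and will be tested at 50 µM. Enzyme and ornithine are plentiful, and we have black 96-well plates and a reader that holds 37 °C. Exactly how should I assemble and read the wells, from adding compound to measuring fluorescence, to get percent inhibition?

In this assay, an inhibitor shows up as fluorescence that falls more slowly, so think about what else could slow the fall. So far we have assumed that only putrescine displaces the dye. Could the solvent do it too? Your dilution leaves 0.5% DMSO, about 70 mM, against a micromolar host. At that excess even weak binding would empty the reporter of dye, and matched controls would merely be equally dim.

Whether DMSO binds that well cannot be calculated from your set-up. Limited experimental data on this reporter indicate that 0.5% removes most of the signal, while about 0.005% is tolerated. A quick DMSO titration against reporter alone would show this.

Run the reaction separately. Mix 1 µL compound or DMSO with 99 µL enzyme in Tris containing pyridoxal phosphate and DTT, then add 100 µL of 200 µM ornithine at 37 °C. At timed intervals, transfer 2 µL into 198 µL reporter and read promptly. Measure each fluorescence drop from a matching enzyme-free sample; inhibition is 100 × (1 − compound drop/vehicle drop). Since dilution risks leaving too little product, use putrescine standards to choose an enzyme amount and time that give a clear, linear response.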